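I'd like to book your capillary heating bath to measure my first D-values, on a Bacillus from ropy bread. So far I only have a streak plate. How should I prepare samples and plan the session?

Make a clean, counted spore suspension first, and book for about three weeks from now. A streak plate has too variable a mix of cells and spores for D-values.

1. Restreak a single colony, freeze a glycerol stock, and get an identification if possible, since B. cereus may need different containment.
2. Spread an overnight culture on five nutrient agar plates supplemented with 10 to 50 mg/L manganese sulfate. Incubate at 30 to 37 °C for three to seven days, until about 90% are free, phase-bright spores. If sporulation is poor, try Schaeffer's medium.
3. Scrape into cold sterile water, wash three to five times by centrifugation, and refrigerate. Slimy rope strains may need extra washes. Keep the washing the same for every batch and report it with your D-values, since lightly washed spores tend to survive wet heat better than highly purified ones.
4. Heat a sample at 80 °C for 10 minutes and count it. Aim for about 10⁸ spores/mL in phosphate buffer for testing.
5. Book a short pilot at 90, 95 and 100 °C, sampling at 5, 15 and 45 minutes. Some rope strains need 105 to 115 °C.
6. Allow a full day for three temperatures, each with six times in duplicate, including time zero and spanning three to four logs. Chill capillaries immediately, and have around 200 plates ready.

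Plot log survivors against time, and if the line is straight, D is the negative reciprocal of the slope. Practise sealing capillaries with water beforehand, because leaks easily spoil a first session.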